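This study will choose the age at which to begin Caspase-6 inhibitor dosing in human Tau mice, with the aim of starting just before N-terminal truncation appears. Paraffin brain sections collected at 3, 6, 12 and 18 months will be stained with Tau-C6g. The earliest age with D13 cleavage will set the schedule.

Taking the first stained age as onset could time treatment to a nonexistent fragment, because Tau-C6g also stains wild-type mouse brain, reported to lack its epitope. Each run will therefore include wild-type brain, a positive control and adjacent sections without primary antibody. Once detection background is corrected, staining will count only if wild-type brain is blank and preadsorption with Caspase-6-digested Tau, but not intact Tau, eliminates it. Failing that, onset will remain undetermined, and we will set the dosing age using an independent cleavage assay.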